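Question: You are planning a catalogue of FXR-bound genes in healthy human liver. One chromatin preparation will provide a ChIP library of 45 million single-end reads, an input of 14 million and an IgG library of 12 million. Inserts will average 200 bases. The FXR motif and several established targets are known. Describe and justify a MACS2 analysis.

Model answer: The same signal can be judged here against three different accounts of its background. Whichever account runs lowest at a position makes significance easiest to reach there, whether or not anything real is present. The most productive analysis may thus simply be the most permissive.

MACS2 uses the larger of the genome-wide rate and local rates, drawing the latter from the control or, without one, from nearby ChIP coverage. A thin or irregular input may set these too low. That probably accounts for input sometimes producing many times more liver peaks than either IgG or no control, although the evidence is sparse. Accepting such a list could greatly exaggerate the FXR catalogue.

Because even a matched input can add weak peaks, I would choose among the three only after running them all. Each run would use `--nomodel --extsize 200 -q 0.05` and the same blacklist. I would repeat at `-q 0.01`, and with effective genome sizes of 2.45 and 2.7 billion bases, reading large swings as a sign of marginal calls.

Next I would assess shared and unique peaks separately, comparing summits with their flanks and motif content with matched random regions. A control that mainly removes artifacts or adds persuasive peaks should be kept. If the controls mostly contribute flat, motif-poor ones, I would take the no-control list, discard sites with matching control pileups, and verify that the established targets survive.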